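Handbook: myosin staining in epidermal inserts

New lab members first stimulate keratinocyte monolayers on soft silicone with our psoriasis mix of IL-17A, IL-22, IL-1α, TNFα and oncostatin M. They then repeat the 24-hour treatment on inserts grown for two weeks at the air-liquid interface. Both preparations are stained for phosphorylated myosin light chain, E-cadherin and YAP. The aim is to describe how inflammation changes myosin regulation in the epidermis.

Judge inserts against untreated inserts, and expect myosin phosphorylation to fall.

1. Locate the control signal first, because the diphosphorylated form outlines suprabasal cells, whose junctions the mix weakens.
2. Calculate background-subtracted treated/control intensity separately for each preparation. Monolayers gain signal even on soft substrates, so matching stiffness cannot predict the inserts.
3. Record nuclear YAP and junction breakdown as separate findings, since both appear whether phosphorylation rises or falls.
4. Confirm IL-8 induction and repeat with independent inserts, because the reversal has been characterized in only one cell line.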